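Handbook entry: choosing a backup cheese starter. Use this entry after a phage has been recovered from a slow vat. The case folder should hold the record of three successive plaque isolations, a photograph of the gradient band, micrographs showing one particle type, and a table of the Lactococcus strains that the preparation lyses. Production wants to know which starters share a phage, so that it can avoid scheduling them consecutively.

Most people would group all lysed starters as sharing one phage. However, look-alike phages can stay together through purification, at an unknown frequency, and might attack different starters.

1. Attribute the table to the stock, because its membership is unknown.
2. Sequence nuclease-treated particles deeply and assemble all clean reads de novo, because genomes distinguish what micrographs cannot. One genome explaining essentially all viral reads supports one phage.
3. If several appear, screen fresh plaques by genome-specific PCR, since plaques can carry both. Resequence and retest separated phages before grouping starters, and report inseparable ones together.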